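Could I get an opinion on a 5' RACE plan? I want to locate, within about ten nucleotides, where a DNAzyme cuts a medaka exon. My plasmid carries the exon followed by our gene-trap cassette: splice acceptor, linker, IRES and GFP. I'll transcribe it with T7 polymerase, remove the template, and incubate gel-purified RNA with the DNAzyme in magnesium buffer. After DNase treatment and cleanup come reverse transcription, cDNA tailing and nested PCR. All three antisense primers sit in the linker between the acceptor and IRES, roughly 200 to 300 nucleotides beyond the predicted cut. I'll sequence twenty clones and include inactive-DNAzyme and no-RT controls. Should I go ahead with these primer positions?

We need the primer sites to lie downstream of the cut, on the same RNA molecule, within easy reach of reverse transcriptase. Drawing the transcript from its 5' end, we have exon, splice acceptor, linker, IRES and GFP. Cleavage in the exon leaves the linker on the 3' fragment, so antisense primers there point back towards the end we want to map.

Could the splice acceptor separate the primers from the cut? In cells, splicing could change what lies upstream of the linker. Here we have purified T7 RNA in magnesium buffer with no spliceosome, so the acceptor is just sequence. The structured IRES might stall reverse transcriptase, but extension runs away from it, through only 200 to 300 nucleotides.

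Next we consider the end itself. The common RNA-cleaving DNAzymes leave a 5' hydroxyl, which would defeat direct adapter ligation requiring a phosphate. We are tailing the cDNA, so that chemistry does not matter. Untemplated additions, or a tail matching the adjacent bases, may blur the junction by a few nucleotides, within our tolerance of ten.

Could we mistake another end for the cut? Uncleaved RNA will give cDNA reaching the transcription start, which we can recognize by sequence. Magnesium-driven hydrolysis and structural stops should also appear with the inactive DNAzyme. Bound DNAzyme could stop the polymerase misleadingly near the predicted site, but DNase treatment and cleanup reduce that risk, and the inactive control tests it. The no-RT control covers surviving plasmid. Twenty clones should readily reveal a dominant cleavage-dependent end.

These primer positions carry little risk of missing or misplacing the cut, so we should go ahead as planned.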